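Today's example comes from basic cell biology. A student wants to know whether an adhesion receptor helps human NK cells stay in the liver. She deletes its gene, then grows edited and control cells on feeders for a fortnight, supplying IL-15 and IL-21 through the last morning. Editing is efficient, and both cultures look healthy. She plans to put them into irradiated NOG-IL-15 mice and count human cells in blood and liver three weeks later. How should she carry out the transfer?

The words that would stop a specialist are "through the last morning." Her cells will be highly activated when they enter an irradiated animal. Within a day or two, human IFN-γ can appear in the plasma and the mice can lose weight. They usually recover, but with certain donors the loss is drastic, and she could lose animals long before counting anything.

Could she just wash the cells thoroughly? That removes the cytokines, but the cells stay activated. Could she deplete T cells? That deals with graft-versus-host disease, which comes much later. What her cells need is time to settle.

So, two to four days before transfer, she washes both cultures and returns them to RPMI with 10% serum, leaving cytokines out of this and every subsequent feed. Two days at a million cells per milliliter is a sensible first attempt. She uses a first expansion and grows a surplus, because some cells will be lost. She also runs flow cytometry on either side of the rest, looking for lower CD69 with preserved viability, CD16, NKp46 and NKG2D.

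Meanwhile, the mice receive 0.9 gray four days before injection. She weighs them, gives each one intravenous dose of ten million washed cells, and continues weighing daily under her approved humane endpoints.

You might worry that deprived cells will fail to engraft. They appear to persist just as well, since these mice make human IL-15. Do not expect that in a host without human cytokine support.

Now, the evidence here is slim. IFN-γ has not been shown to cause the weight loss, and edited cells may behave differently. She should therefore test both preparations from each donor in a few irradiated mice, seeking level weights, little or no IFN-γ, and human CD45-positive, CD56-positive cells at three weeks. If the cells stay activated or weights fall, she tries four days of rest or a different donor.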